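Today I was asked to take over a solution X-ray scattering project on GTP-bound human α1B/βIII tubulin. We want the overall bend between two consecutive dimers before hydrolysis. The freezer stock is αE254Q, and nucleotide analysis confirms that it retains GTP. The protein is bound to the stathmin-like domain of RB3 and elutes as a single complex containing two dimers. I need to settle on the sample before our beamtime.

Scattering curves arise from particles tumbling independently in solution, so mine will describe the average shape of one small complex. I need to keep GTP at its internal interface while changing that interface as little as possible.

I would distrust pure αE254Q if I were building microtubules to represent the cap. There it grows too fast, curves and probably underestimates expansion, apparently because a small perturbation repeats throughout a lattice. That job would call for about 20% Q in αE254N, tuned to wild-type growth.

But RB3 holds my dimers in isolated pairs. There is no lattice to amplify anything and no growth speed to match. Blending mutants would merely give me several kinds of complex in one curve.

I will therefore use the conservative mutant as it is. I will collect scattering with in-line size exclusion, subtract matched buffer, inspect the Guinier region for aggregation, and fit models with different bends. I will recheck the nucleotide afterward and report the shape as that of the RB3-bound mutant complex.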